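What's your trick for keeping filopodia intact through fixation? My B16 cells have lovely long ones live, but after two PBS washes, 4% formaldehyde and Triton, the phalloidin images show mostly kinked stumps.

Skip the PBS washes and fix warm, with some glutaraldehyde. Washing makes filopodia retract or collapse, and formaldehyde alone crosslinks too slowly and weakly to hold them straight.

Use 4% methanol-free formaldehyde plus 0.2% EM-grade glutaraldehyde at 37°C in cytoskeleton buffer (10 mM MES pH 6.1, 138 mM KCl, 3 mM magnesium chloride, 2 mM EGTA). In a fume hood, run it gently down the wall while drawing off the medium, so the cells never meet air. Exchange once with fresh fixative and leave undisturbed for 15 minutes.

Rinse by partial exchanges, permeabilise with 0.1% Triton for three minutes, and stain with phalloidin for 30 to 60 minutes. If autofluorescence matters, quench before staining with fresh 1 mg/mL sodium borohydride, watching that bubbles don't lift the cells. Glass-bottom dishes let you image in PBS and avoid shearing during mounting.

If you still get stumps, follow one cell by phase contrast after each step to see where they go. Filopodia waving above the surface are the most fragile, and coating with about 25 µg/mL laminin helps B16 cells spread and anchor them. If an antibody won't tolerate glutaraldehyde, add an equal volume of warm 8% formaldehyde straight to the medium instead.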